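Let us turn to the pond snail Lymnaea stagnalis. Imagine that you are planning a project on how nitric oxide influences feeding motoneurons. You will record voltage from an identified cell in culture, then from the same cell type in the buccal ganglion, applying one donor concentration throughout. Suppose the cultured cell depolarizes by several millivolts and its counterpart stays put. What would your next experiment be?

Shut down the ganglion's own NO production, and then offer that very same dose again. Many of you will want to block synapses, but cadmium and low-calcium saline also disturb calcium entry into the cell you are recording, so they cannot separate direct effects from network effects.

My reason comes from another snail, Helisoma. Its B19 neuron depolarizes to 100 µM NOC7 when isolated, yet synthase activity masks that response in the excised ganglion. Inhibit the enzyme and around 3 mV returns. Whether the masking reflects saturation or an inhibitory pathway kept active by NO remains unsettled.

For Lymnaea, treat this as a starting point that needs checking. Give some ganglia 1 to 2 hours in 1 mM L-NAME with 100 µM 7-nitroindazole, and give others an equal time in vehicle. Then add your donor. If only the inhibited ganglia respond, their own enzyme was concealing the effect. If they stay silent, confirm that the enzyme is blocked and the donor gets in, and then move on to synaptic input and changes caused by culturing.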